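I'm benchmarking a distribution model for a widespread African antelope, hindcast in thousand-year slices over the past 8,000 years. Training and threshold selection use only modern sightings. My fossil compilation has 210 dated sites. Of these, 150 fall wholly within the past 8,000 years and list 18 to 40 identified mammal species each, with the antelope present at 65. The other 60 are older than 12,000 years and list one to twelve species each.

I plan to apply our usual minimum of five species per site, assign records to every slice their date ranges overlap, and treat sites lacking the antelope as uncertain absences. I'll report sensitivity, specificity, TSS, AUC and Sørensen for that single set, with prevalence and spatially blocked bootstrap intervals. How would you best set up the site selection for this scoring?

The purpose of a species minimum is to keep poorly sampled sites from counting as absences. A list of three mammals says little about whether an antelope lived nearby, and where such lists are common, moving the cutoff can change prevalence, specificity and the scores built on them. So which of your sites could the cutoff affect?

All the short lists belong to the 60 sites older than 12,000 years, and those overlap none of your slices. The other 150 lie wholly inside the window and have at least 18 species each. Any minimum from one to eighteen therefore selects exactly the same sites, and comparing cutoffs in that range would reproduce the same table. Going higher would discard well-sampled assemblages and widen your intervals without a clear gain.

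Even a rich assemblage can miss an animal that was present, through hunting preferences, preservation or the difficulty of identifying bovid fragments. That would tend to depress apparent specificity, but you already treat absences as uncertain and report sensitivity separately. With 65 presences and 85 nondetections, neither class is too scarce to score. There is also no leakage from fossils into the fit, since both training and threshold selection use modern sightings.

Assigning a site to every overlapping slice gives loosely dated sites more entries and blurs the timing, so the scores describe agreement at the resolution your dates allow. Those entries share a location, however, and spatial blocks keep them together during resampling, so they will not pass as independent evidence in your intervals.

I would keep the selection exactly as you have it. Apply the five-species minimum, score the single set of 150 sites, and report the planned metrics with prevalence and blocked intervals. A sentence in the methods can note that every eligible site had at least 18 species. I cannot predict how well the model will score, but your counts make it certain that the minimum will not determine the answer.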